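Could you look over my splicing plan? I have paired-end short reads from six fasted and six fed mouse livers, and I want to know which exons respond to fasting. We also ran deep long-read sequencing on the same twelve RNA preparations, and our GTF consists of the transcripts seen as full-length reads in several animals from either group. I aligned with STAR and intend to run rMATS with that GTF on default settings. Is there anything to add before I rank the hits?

Your plan is sound. The thing I look for in an rMATS design is whether the annotation lists isoforms that the samples do not make, as a multi-tissue reference does. Because rMATS builds its candidate events from the annotation, such entries can lengthen the significant list with both real events and nonexistent structures, and a strict P cutoff does not remove all of the latter.

Your GTF, however, comes from full-length reads of these very RNA preparations. Its transcripts already have direct support, and accepting them from either group has preserved the ones specific to fasting or feeding. A second run with a restricted annotation would have nothing to remove, so proceed as usual.

1. Run fasted against fed with the correct read length and strandedness.
2. Set aside events with too few junction reads to estimate inclusion.
3. Apply your chosen thresholds, such as an FDR below 0.05 and an absolute inclusion difference of at least 0.1.
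4. Rank the hits, check that the animals agree, and confirm the important changes by RT-PCR.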